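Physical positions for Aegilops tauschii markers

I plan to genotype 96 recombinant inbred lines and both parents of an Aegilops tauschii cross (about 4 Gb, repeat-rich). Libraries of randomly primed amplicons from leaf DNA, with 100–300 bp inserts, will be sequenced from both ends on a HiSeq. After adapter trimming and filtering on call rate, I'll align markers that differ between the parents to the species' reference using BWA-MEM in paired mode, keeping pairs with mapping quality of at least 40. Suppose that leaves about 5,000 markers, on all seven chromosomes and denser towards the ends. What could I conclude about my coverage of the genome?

What I am really counting is amplicons that amplify, differ between the parents and align confidently. In such a repetitive genome, I wonder first whether the two reads could land at different sites. With 100–300 bp inserts, though, the mates overlap or lie close together, and BWA-MEM uses them jointly. Fragments that fit several repeats equally well get low mapping quality and are removed. Collapsed repeats or parental rearrangements could misplace a few, but it would take a large share to create a pattern across seven chromosomes. Random misplacement would also not favour the ends.

Could the filtering itself shape the distribution? It probably contributes, because the chromosome middles are richer in repeats, while the ends have more unique sequence and usually more polymorphism. Sparse central markers therefore needn't mean that those regions failed to amplify.

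I would conclude that I have genome-wide marker coverage with generally reliable positions, averaging roughly one marker per 0.8 Mb, with closer spacing distally and larger gaps around the centromeres. That suits linkage mapping, since recombination is also concentrated distally, and 96 lines will limit resolution more than marker number will. I would report the largest gaps alongside the average.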